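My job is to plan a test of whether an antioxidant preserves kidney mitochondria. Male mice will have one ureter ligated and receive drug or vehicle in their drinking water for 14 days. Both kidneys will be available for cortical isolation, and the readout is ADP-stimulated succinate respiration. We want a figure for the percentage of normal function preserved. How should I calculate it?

I need something to call normal, and the nearest candidate shares an animal with both the injury and the drug. If an experiment can move both ends of a comparison, the gap won't tell me what either did. I remember this from mixed B cell transfers, where a vigorous mutant can slow the normal cells beside it, and their loss gets credited to the mutant as a gain.

Here the bystander is the unligated kidney, though it tends to move with its partner and narrow the gap. Using it as 100% would flatter the vehicle group. And if the drug helped both kidneys proportionally, the ratio wouldn't budge, so I might discard a useful compound.

By day 14, that kidney's mitochondria can lose around half their succinate respiration. Matching it is no evidence of health, so normal has to come from sham-operated mice. I'll include time-matched shams on vehicle and on drug, and process them alongside both kidneys of the ligated mice at equal protein concentration. I'll express each side separately against vehicle shams, with confidence intervals, and judge protection by how much the drug shrinks that deficit.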